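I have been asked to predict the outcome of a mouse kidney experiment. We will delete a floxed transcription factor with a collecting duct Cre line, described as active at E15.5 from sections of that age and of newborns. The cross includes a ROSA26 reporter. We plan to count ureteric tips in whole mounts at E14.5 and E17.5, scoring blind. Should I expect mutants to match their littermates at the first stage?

My instinct is to say yes, but that treats the earliest observation of an event as its beginning. A first sighting depends on when people looked and how sensitive their assay was. If they followed the loss of a product, the date slips later still, because existing molecules have to decay.

Here, E15.5 is simply the youngest age described, and it tells me nothing about E14.5. If excision comes sooner, my mutants could already have fewer tips. I might blame embryo staging, or subtract that difference as baseline and underestimate the phenotype.

There is a precedent in the testis. AMH-Cre, usually cited as acting at E14–15, can switch on a ROSA26 reporter in essentially every Sertoli cell by E12.5, with the target protein gone about a day later. Labs' results are mixed even for that line, so for our kidney driver I have only a suspicion to test.

Before promising a match, I will stain E12.5, E13.5 and E14.5 kidneys for the reporter, the protein and an independent duct marker, including Cre-positive reporter embryos with wild-type target alleles. I will score labeling and protein loss separately in each embryo. If the youngest is already labeled, I will write "recombined by E12.5" and sample earlier, until I have a negative stage to use as the baseline.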